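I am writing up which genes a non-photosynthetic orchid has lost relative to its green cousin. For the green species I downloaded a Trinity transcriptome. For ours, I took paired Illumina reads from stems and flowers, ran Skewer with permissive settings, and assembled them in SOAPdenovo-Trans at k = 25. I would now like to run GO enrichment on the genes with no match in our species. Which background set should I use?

Use the green species' annotated genes that entered your search, but regenerate the missing-gene list first. Permissive trimming can cut SOAPdenovo-Trans's recovery of conserved genes by around half at k = 25, whereas Trinity usually benefits slightly from it. Many apparent losses could therefore come from your pipeline.

The simplest repair is to obtain raw reads for both orchids, apply Rcorrector, trim lightly and assemble each with Trinity.

If you keep SOAPdenovo-Trans, follow Rcorrector with Trimmomatic: remove adapters, then specify `SLIDINGWINDOW:4:15 MINLEN:30`. Discarding close to one read in four is an acceptable price. With this input, k = 21 or a multiple-k assembly may rival or outdo Trinity, so try them alongside it.

No assembler wins everywhere. Compare BUSCO recovery, full open reading frames and mapping rates among assemblies of the same orchid, since real losses also lower BUSCO scores. Remove from your list any gene that reappears, then run the enrichment. Describe the remainder as undetected, because a gene can be present without being expressed in your tissues.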